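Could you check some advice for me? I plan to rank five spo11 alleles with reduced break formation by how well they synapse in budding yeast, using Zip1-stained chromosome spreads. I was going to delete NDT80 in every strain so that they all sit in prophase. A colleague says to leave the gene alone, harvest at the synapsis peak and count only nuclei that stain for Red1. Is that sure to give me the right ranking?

Yes, it will spare you the synapsis that arrest adds, although nobody has tested whether it ranks alleles more accurately than arrest does.

Your original plan can change the phenotype. In BR1919-8B, 48 hours of ndt80 arrest at 18°C takes some severe hypomorphs from rare, partial synaptonemal complex (SC) to some SC in nearly all prophase nuclei. Experience at the bench is that other alleles barely respond, so the gaps between them can be distorted, and perhaps the order too. Wild type gives no warning, since it synapses fully either way.

Sporulate isogenic NDT80 diploids at one temperature, as many spo11 alleles are cold sensitive. For BR1919-8B, harvest at 15 hours at 31.5°C, 24 hours at 22°C or 30 hours at 18°C. For another background, find the SC peak with a time course. Stain for Zip1 and Red1, which roughly matches stages, and score at least 100 Red1-positive nuclei per strain. Call zero or one Zip1 line no SC, two or more partial SC, and lines throughout full SC. Take your colleague's advice and rank from those counts.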